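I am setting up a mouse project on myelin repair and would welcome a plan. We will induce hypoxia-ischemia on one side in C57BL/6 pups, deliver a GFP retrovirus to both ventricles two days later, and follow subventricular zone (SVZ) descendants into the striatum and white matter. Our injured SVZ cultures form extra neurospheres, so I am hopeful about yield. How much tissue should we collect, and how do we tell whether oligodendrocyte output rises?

Most people would collect equal tissue from each side and compare fate percentages. That risks undersampling the injured side and mistaking a larger share for more cells. Your vector labels accessible cells dividing around injection, chiefly progenitors, which this insult depletes. The rare stem cells resist it and expand, so neurospheres can increase while labeling falls.

Here is what I would do.

1. Collect pilot brains 48 hours after injection, while most labeled cells are still in the SVZ. Divide the injured count by the contralateral count and call this R. Collect roughly 1/R times as much injured tissue to classify equal numbers.

2. Include littermates given hypoxia without ligation, to confirm that the contralateral hemisphere is a reasonable reference.

3. Give the main cohort about three weeks to mature. Stain for GST-pi to identify oligodendrocytes and GFAP to identify astrocytes. Keep faint and double-negative cells separate, because they may be immature.

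4. Recalculate R at that endpoint. A ratio that was already low points to fewer founders or very early death. One that has fallen further points to poorer survival or expansion. Counting dividing SVZ cells on injection day and staining for apoptosis afterward will help distinguish these.

5. Present every fate as both a count and a fraction of that hemisphere's labeled cells. Relative output equals R × (injured fraction / contralateral fraction), with R taken from the same region and time. If striatal R is one half, the oligodendrocyte share there must more than double before you have extra labeled oligodendrocytes.

6. Before claiming that cells changed fate, ask whether death altered which founders took up virus or which descendants lasted.

This expectation rests on small groups in one rat model at one injection time, so let your mouse pilot set the numbers. It may not apply to milder injury, adults, later injection, labeling before injury, or vectors that enter nondividing cells.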